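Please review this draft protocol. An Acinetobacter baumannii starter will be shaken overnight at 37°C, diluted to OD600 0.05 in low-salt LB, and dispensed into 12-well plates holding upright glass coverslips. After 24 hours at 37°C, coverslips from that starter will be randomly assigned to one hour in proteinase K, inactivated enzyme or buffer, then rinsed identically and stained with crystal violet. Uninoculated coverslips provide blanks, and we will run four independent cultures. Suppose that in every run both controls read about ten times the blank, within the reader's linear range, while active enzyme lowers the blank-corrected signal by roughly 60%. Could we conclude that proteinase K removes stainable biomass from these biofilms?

Crystal violet reports retained material that binds the dye, including both cells and matrix. It cannot separate the two or measure viability, but the proposed claim concerns only stainable biomass, which is what the assay measures.

The method needs enough attached growth to stand clear of background. A. baumannii varies by strain in its attachment to glass and often accumulates near the air–liquid interface, but upright coverslips sample that region, and controls at ten times the blank show that ample material survived rinsing. Taking the blank as 1, the controls have a corrected signal of 9, and a 60% reduction leaves 3.6, or a raw reading of 4.6. Both readings are well above background and within the linear range. Even eliminating all background staining could account for only 1 of the 5.4 units lost.

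An hour in fresh liquid followed by rinsing could itself detach biofilm, but both controls undergo the same handling. Added protein or something in the enzyme formulation could affect attachment or staining, yet inactivated enzyme behaves like buffer, tying the effect to activity. Uneven starting biomass is addressed by random assignment within each starter, and recurrence in four independent cultures makes a chance allocation or an unusual culture an implausible explanation.

The enzyme might also act by suppressing further growth during treatment. For that alone to explain the result, control biomass on a 24-hour biofilm would have to increase two and a half times in one hour in buffer, which is unrealistic. Digested protein and cells released during the rinse both count as removal, so the claim does not depend on distinguishing them.

On the stated results, there is little risk in concluding that proteinase K removes stainable biomass from these biofilms, by roughly 60% under the conditions tested, and the protocol can go ahead as drafted.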